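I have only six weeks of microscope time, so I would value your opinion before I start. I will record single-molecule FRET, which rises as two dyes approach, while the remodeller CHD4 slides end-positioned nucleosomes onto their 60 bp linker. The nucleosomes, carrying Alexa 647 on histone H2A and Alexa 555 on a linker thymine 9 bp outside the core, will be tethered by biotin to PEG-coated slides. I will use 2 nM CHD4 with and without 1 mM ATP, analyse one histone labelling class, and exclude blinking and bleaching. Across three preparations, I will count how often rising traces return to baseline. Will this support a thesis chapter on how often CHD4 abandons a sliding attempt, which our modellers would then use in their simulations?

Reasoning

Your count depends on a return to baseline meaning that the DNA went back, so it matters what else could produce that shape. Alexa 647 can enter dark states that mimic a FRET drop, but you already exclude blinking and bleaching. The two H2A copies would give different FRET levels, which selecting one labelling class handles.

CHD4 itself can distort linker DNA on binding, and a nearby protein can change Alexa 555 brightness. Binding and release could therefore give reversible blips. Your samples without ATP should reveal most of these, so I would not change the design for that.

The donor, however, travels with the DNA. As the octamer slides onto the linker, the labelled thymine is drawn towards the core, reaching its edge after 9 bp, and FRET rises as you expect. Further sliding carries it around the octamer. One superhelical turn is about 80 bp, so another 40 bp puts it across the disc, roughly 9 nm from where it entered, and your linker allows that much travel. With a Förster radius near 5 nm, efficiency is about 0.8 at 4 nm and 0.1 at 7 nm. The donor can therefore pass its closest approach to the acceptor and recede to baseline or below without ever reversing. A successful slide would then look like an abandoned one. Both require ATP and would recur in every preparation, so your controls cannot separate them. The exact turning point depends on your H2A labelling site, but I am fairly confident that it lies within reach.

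So far I have treated the donor as a passenger. Does DNA with a large dye on one base wrap onto the octamer as easily as plain DNA? If it resists, CHD4 could pull, stall and let go, and you would count failures that your own label created. Nothing in your set-up settles this. Experimental evidence is what suggests that an incoming dye sometimes impedes remodelling, although support is thin and not consistent across labs. Your samples without ATP could not expose it, because the dye is never driven into the core.

As designed, your count could not safely be called CHD4's abandonment rate. Start by checking on a native gel how completely CHD4 shifts your nucleosomes alongside matched unlabelled ones and ones labelled at the exiting end. If the last behave like the unlabelled ones, use them for microscopy, since their donor neither enters the core nor approaches the acceptor. Count only recoveries beyond those seen without ATP. I would trust that measurement considerably more, even though your present dye may prove innocent.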